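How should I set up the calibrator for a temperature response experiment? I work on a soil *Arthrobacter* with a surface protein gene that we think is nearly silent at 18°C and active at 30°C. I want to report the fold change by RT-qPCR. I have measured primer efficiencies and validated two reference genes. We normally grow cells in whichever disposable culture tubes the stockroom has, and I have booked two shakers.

Grow the calibrator in glass, and test your disposables against it before relying on them. A fold change depends heavily on its small denominator, and the right temperature does not guarantee a quiet gene. In *Rhodococcus equi*, some plastic tubes raise vapA transcript by tens of times at a temperature that should keep it off, hiding most of the response. That evidence comes from one laboratory and the mechanism is unknown, so for your organism it is only a possibility to check.

1. Specify glass in the written protocol for starters, calibrators and warm cultures. People tend to read "sterile tube" as plastic.

2. Grow three independent starters at 18°C in your usual medium. Dilute each to the same density, such as OD600 0.1.

3. Split each among glass at 18°C, glass at 30°C and plastic at 18°C, so that every plastic lot is represented by several tubes. Match fill and shaking, for example 3 ml in loosely capped 16 mm tubes at 200 rpm.

4. Use pilot growth curves to harvest at the same phase. Check that pH has not drifted, and stabilize RNA immediately. Brief centrifugation in plastic is reasonable, but don't leave live cells standing in it.

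5. For every gene, compute Q = A^(Cq in 18°C glass − Cq in the test culture). A is your measured amplification factor per cycle, which is 2 for perfect doubling. Divide the target's Q by the square root of the product of the two reference Q values.

6. Report warm glass against cool glass as the temperature response, and set acceptance limits from your replicates.

7. Approve a plastic lot only if it matches cool glass within replicate variation, and record its number.

Repeat the comparison for each new lot, because a single product can behave differently between lots. Changing polymer or supplier does not replace that check.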